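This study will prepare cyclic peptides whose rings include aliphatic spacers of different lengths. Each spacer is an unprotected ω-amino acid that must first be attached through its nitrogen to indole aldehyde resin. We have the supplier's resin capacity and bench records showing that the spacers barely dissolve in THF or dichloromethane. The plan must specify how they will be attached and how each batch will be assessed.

Spacers (20 equivalents) will be dissolved in acetic acid and shaken with resin in 3:2 acetic acid/methanol (37 °C, 18 hours), using 5 g of 3 Å molecular sieves per 150 mg of resin. Sieves will be removed before reduction with NaBH3CN (30 equivalents, 18 hours, room temperature), vented in a hood for hydrogen and HCN. Trimethyl orthoformate looks better suited to acid, but should give only about a third of the loading. Because evidence is limited, we will check both agents on one spacer, measuring loading by Fmoc protection and release.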